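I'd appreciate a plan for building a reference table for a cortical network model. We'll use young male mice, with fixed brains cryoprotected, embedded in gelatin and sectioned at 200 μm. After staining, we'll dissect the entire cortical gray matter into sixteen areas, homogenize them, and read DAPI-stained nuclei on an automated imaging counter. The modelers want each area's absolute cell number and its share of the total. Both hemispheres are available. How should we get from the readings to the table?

A table built straight from the readings would imply a cortex with roughly a quarter to a third fewer cells than you would count in the opposite side taken whole. An automated counter won't alert you, since it sees only the suspension you load. Some of that difference may be tissue that doesn't belong in a gray matter model, so find out what needs correcting first.

1. Assign one hemisphere per mouse to sectioning and leave the other intact. Write down a single outer boundary and white matter rule for both, as extra tissue on the intact side would look like loss.

2. Homogenize the intact cortex and count it on the same instrument.

3. Pool the sectioned pieces by area. Grind each pool in a 1 ml glass homogenizer with dissociation solution and DAPI, 500 μl in total, and sample without washing. Multiply concentration by volume to get cells per area.

4. For a few mice, collect the white matter and trimmings that fall inside the intact side's outline. Count them separately and add them to the sixteen areas.

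5. Compare the sides. Use the raw values if there was no gap. If the added tissue removes it, correct only for gray matter that the dissection missed.

6. If a consistent difference is left, the first thing to try is F = cells in intact cortex / cells in all matching sectioned tissue. Multiply every area by its own mouse's F, then average across mice.

7. Calculate the shares from the regional counts. F leaves them unchanged, so it cannot repair a loss that affects some areas more than others.

Send the modelers the raw counts, the shares, and any factors and corrected numbers, together with the boundary definitions you used.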